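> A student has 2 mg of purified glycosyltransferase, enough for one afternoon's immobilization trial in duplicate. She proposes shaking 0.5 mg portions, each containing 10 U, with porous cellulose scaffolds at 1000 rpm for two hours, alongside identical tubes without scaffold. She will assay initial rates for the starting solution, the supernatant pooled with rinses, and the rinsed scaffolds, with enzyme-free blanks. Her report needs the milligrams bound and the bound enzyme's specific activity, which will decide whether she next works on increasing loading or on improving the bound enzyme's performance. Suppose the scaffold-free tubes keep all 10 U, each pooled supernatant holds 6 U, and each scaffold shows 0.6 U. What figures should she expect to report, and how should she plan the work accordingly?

The starting specific activity is 20 U/mg. Taken at face value, the missing 4 U represents 0.20 mg bound, and 0.6 U on that mass gives 3 U/mg, or 15 percent of the free value. This would direct the work towards performance. However, the mass is inferred from lost activity, which assumes that all unbound enzyme remains active.

Loss to tube walls, thermal decay and damage from shaking alone are excluded by the scaffold-free tubes. Loosely held enzyme is counted in the rinses, and the blanks cover background signal. Slow diffusion into pores could depress the scaffold rate, but that is a real performance problem and would leave the decision unchanged.

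One possibility survives. A scaffold moving at 1000 rpm can act as a paddle, striking the wall and drawing air into the liquid. Proteins can unfold at such repeatedly renewed interfaces, and the control tubes contain no equivalent moving solid. Enzyme could therefore be inactivated only when a scaffold is present, remain in the liquid, and be counted as bound.

The same readings would result if just 0.03 mg bound at the full 20 U/mg while 0.17 mg was inactivated without binding. Loading would then be the problem. These two cases call for opposite work, and agreement between duplicates cannot separate them. Such inactivation is only a risk, but it is credible enough that 3 U/mg should not yet be reported as measured.

Protein measurement can distinguish them without more enzyme, which matters because the four tubes consume essentially the whole stock. The scaffolds would carry 200 micrograms in one case and about 30 in the other.

She should run the trial as proposed, then rinse the assayed scaffolds and measure their protein directly by BCA against the enzyme-free scaffolds. The expected figures lie between about 0.03 mg at 20 U/mg and 0.20 mg at 3 U/mg, and the report should give the measured mass and 0.6 U divided by it. A mass near 0.20 mg sends her to performance, and one near 0.03 mg sends her to loading.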